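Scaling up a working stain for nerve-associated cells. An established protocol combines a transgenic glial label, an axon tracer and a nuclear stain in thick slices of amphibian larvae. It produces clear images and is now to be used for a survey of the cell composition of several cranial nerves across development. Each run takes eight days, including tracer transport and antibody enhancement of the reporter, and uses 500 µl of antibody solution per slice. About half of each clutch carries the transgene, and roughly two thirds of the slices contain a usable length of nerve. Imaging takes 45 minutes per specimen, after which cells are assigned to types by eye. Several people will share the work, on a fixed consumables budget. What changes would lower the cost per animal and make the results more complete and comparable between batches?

The biggest saving is to stop processing material that won't yield data. Screen live larvae for fluorescence before tracing, then check slices under a fluorescence stereoscope and stain only those containing nerve. If neither is done now, that cuts staining to about a third. Embedding in a standard orientation for each nerve should also raise the usable fraction.

Next, try 150 to 200 µl per slice in sealed 48-well plates on a rocker, keeping the tissue covered, and test two further antibody dilutions. Compare native fluorescence and a dye-conjugated nanobody against the current method on sibling animals. Either could save days, but check the dimmest stage and the center of the slice before switching. Collect several nerves per animal, and consider replacing the tracer with acetylated tubulin staining wherever axon origin doesn't matter.

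For completeness, count every nucleus within a defined nerve volume and keep an explicit unassigned category. Reporter-negative cells may be fibroblasts, immune cells, vascular cells or unlabeled glia, so spend some savings on identifying them in a subset. Check reporter coverage against an independent glial marker for each nerve and stage, since changing expression can mimic changing composition. In the larval Xenopus olfactory nerve, for example, sox10-GFP can miss the fusiform cells wrapping axon bundles, even with enhancement. This may not hold in your animals, so compare it with vimentin there, bearing in mind that surface fibroblasts may also stain.

For comparability, stage by morphology, sample at fixed landmarks, and spread stages across runs and people. Use one antibody lot, a constant fixation time and a reference slice in every run. About six animals per stage from at least three clutches is a reasonable start, with the animal as the replicate.

Shorten imaging by cropping to the nerve and using 1 to 2 µm steps at fixed settings. Segment nuclei with Cellpose or StarDist, correct by hand, and classify blind using written rules and example images. Have two people score the same tenth of the stacks to catch drift.

Pilot the changes on one clutch, then lock the protocol before the survey begins. Staggered weekly runs will keep the microscope busy during the incubations.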